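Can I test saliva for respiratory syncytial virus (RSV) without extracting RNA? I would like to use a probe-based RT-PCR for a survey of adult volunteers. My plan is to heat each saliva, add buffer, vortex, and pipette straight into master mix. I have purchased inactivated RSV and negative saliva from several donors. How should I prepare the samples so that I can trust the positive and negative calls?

Let each buffered saliva settle for at least five minutes, and pipette only the supernatant. Vortexing right before transfer seems the way to get a representative aliquot, but in heated, buffered saliva spiked with inactivated SARS-CoV-2 it raises the threshold cycle (Ct) and makes some positives read negative. Other samples barely change. The likely reason is that inhibitory particles get carried into the reaction.

That effect is known for a SYBR Green assay of the N1 region. It isn't established for RSV, probes or natural infections, but don't assume that mixing is harmless for you. Start from these conditions, which work for spiked SARS-CoV-2:

1. Heat 20–50 µL of saliva at 95 °C for 30 minutes.
2. Add an equal volume of 2× TBE-Tween (Tris-borate-EDTA with detergent), and finish all your mixing now.
3. Leave the tube at room temperature for five minutes.
4. Transfer 5 µL of the upper liquid into 15 µL of master mix. If you stir up the sediment, let it settle again first.

Results differ between labs, so check your assay before the survey. Spike a range of individual negative salivas with your inactivated RSV at about a million genome copies per mL. Heat and buffer them, then split each one. Load one portion freshly mixed and the other settled, in replicate on the same plate. If mixing repeatably gives later or missing Ct values, even for only some donors, your assay is affected.

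Settling won't prevent every miss. With SARS-CoV-2, roughly one spiked saliva in ten still reads negative, and the human RNase P control amplifies in those samples, so it gives no warning.

Write settling into your protocol, report negatives as "not detected", and test a swab from any negative volunteer whom you still suspect of being infected.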